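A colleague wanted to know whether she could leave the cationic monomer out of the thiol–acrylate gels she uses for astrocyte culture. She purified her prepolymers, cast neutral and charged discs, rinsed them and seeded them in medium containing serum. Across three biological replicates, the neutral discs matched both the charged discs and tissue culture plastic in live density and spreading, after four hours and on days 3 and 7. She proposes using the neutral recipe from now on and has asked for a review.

Adopt the neutral recipe and keep the present preparation. Her comparison answers the question she asked.

Briefly rinsed gels deserve suspicion when neutral or weakly charged discs carry few cells while strongly cationic discs do well. That pattern can come from processing, probably because leftover polymer or solvent hinders attachment and high charge offsets it. In that case, one would dialyze the finished discs for several days and compare them with rinsed ones before calling charge necessary.

Here the neutral discs already perform as well as tissue culture plastic. There is no suppressed colonization for dialysis to relieve, and no advantage of charge to explain. The agreement at four hours also shows that the later match is more than the result of every surface eventually filling up, and the spreading data exclude a surface covered in rounded cells.

She should report the differences between surfaces with confidence intervals, describe the rinse, and limit her conclusion to these astrocytes in this medium. Serum-free culture would be a separate question.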